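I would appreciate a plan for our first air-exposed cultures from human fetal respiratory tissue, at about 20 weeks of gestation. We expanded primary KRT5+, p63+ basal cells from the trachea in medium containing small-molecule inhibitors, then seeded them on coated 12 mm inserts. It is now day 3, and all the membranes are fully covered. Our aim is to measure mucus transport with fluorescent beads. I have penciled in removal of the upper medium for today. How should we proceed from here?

Go ahead and lift today. Confluence comes too early to be the signal in fetal alveolar cultures, where HTII-280+ type II cells gather on an already closed sheet and benefit from 7–14 days of submersion. Although your tissue is also fetal, your cells are tracheal basal cells. They will give rise to ciliated and secretory cells, with no type II population to wait for, and prolonged submersion tends to hold back ciliation.

1. Inspect each membrane out to its rim. Leave any insert with gaps submerged until it closes, and take a baseline resistance reading from the rest.
2. Aspirate the upper medium gently. Replace the lower medium with an airway differentiation medium, using the volume recommended for your plate. Leave out the expansion inhibitors unless that recipe calls for them.
3. Feed from below every two to three days. Remove any liquid that seeps upward during the first few days. Persistent flooding suggests a damaged or incomplete layer.
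4. Once mucus appears, wash the surface once or twice a week with warm buffered saline for about ten minutes, then remove all the wash.
5. Check resistance weekly during a wash, subtracting a blank insert and multiplying by membrane area. Look for beating cilia from the second or third week.
6. At about four weeks, fix a spare insert. Stain acetylated tubulin for cilia, MUC5AC for goblet cells, and ZO-1 for junctions. Donors vary, so allow another week or two if cilia are sparse.
7. Wash all assay inserts at the same interval before imaging, so that they carry comparable amounts of mucus. Add beads in a minimal volume and record several fields in a humidified chamber at 37 °C.
8. Calculate each bead's speed as distance traveled divided by elapsed time. Summarize by insert, and repeat with other donors before generalizing.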